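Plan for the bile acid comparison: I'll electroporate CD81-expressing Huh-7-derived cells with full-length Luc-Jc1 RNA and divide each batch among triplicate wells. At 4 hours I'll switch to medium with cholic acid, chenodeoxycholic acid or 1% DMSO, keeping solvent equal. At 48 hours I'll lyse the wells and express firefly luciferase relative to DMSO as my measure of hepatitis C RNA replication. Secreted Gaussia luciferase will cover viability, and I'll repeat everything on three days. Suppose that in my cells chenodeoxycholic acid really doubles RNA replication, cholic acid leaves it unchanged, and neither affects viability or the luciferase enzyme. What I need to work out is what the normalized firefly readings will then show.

Firefly luciferase is translated from the viral genome and turns over within hours, so by 48 hours it mainly reflects replicated RNA. Splitting each batch across treatments equalizes delivery.

Jc1 makes infectious particles and these cells have CD81, so some signal could come from secondary infection. To distort the comparison, that contribution would have to be both large and altered by bile acid. Substantial virus release takes roughly a day, and newly infected cells then need most of another day to build up signal from very few genomes. Electroporated cells start with many copies and a long head start, and those already replicating resist superinfection. With ordinarily efficient electroporation, secondary infection should be a minor share, also present in the DMSO wells. As a rough illustration, if it supplied a tenth of the signal and a bile acid additionally doubled it, the reading would rise by only 10%.

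The normalized readings should therefore be about 2 for chenodeoxycholic acid and about 1 for cholic acid, with DMSO set to 1.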